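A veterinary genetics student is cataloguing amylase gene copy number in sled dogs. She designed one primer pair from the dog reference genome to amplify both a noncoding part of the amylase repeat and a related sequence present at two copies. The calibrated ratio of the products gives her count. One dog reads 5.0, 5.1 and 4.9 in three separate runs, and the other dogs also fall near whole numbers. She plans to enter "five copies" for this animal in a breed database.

Question 1. Do the three runs establish that the dog has five copies?

Answer. They establish precision only. If the dog has six copies and one carries a variant that blocks a primer, just five amplify. Every run misses the same copy, so the wrong answer looks as clean as a right one.

Question 2. What should she enter today?

Answer. She should write "5 detected by a single-primer-pair assay, 6 not excluded; not independently confirmed". Five remains the likelier value, and she has no evidence for raising it. How often her primers miss copies in sled dogs is unknown until she measures it.

Question 3. How can she settle the count?

Answer. She should type the dogs, including those with tidy results, using about three ratio assays with non-overlapping primer sites and different references, preferably targeting functional gene sequence. Agreement supports five. If the other assays give six, she should amplify from outside the original primer sites, clone and sequence. She would expect a variant in roughly one in six target clones, and should confirm that those clones fail in her original assay while normal ones amplify.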